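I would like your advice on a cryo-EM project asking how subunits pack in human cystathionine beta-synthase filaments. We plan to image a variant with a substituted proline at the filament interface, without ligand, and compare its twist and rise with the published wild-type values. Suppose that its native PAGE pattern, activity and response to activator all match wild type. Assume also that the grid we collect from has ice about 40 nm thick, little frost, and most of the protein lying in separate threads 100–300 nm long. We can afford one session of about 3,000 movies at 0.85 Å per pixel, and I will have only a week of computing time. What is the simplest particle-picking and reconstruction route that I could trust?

My first thought is to trace the filaments automatically and run helical refinement from the wild-type twist and rise. Could the substitution have left nothing helical to pick? Normal gels and activity would not rule that out, but the grid does show separate threads. Thin, clean ice should make them easy to trace, and even a 100 nm thread supplies several overlapping segments.

Now I picture getting a map with wild-type parameters. That could mean unchanged packing, but I could also get it by imposing those parameters or searching too narrowly around them, since helical refinement can settle into a wrong solution with a respectable resolution. The matching biochemistry does not exclude this, because a different twist need not alter activity. I therefore want the starting symmetry to come from these images.

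Would that require laborious layer-line indexing? Probably not, since the repeating units are large, lobed dimers that should align by ordinary single-particle methods. The threads will lie flat in 40 nm ice, but their helical turn supplies views around the axis. Bending could blur a small difference, which favours fairly short segments. A 480-pixel box spans 480 × 0.85 = 408 Å, enough for several repeats. Binning threefold gives 3 × 0.85 = 2.55 Å per pixel, adequate for finding the packing quickly.

I would use cryoSPARC for motion and CTF correction, automated filament tracing, extraction of overlapping binned segments and one or two rounds of 2D classification, keeping every clear filament class. My one precaution would be to reconstruct ab initio and refine without symmetry or a wild-type reference, then read twist and rise from that map. I would use those values to start helical refinement with less binning, setting the hand from the fit of the domains, and only then compare with wild type.

I am fairly confident that this fits within a week on a GPU workstation. I expect near-wild-type packing, though with only moderate confidence.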